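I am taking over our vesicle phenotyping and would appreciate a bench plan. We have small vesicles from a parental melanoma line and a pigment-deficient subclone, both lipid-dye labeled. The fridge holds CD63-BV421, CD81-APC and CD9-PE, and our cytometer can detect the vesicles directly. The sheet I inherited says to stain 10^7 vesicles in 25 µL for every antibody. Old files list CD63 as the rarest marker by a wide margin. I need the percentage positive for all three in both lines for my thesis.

Begin by finding out whether CD63 is really that rare. Your inherited reaction can register only about one in four of the CD63-positive vesicles detectable in 100 µL, while giving unchanged CD81 and CD9 values. Simply doubling the antibody may leave the shortfall in place, so you need to vary volume and vesicle number too.

1. Make reference tubes containing 10^7 vesicles. Use 1,000 ng of CD63 antibody in 100 µL (10 µg/mL), 125 ng of CD81 in 25 µL (5 µg/mL), and 62.5 ng of CD9 in 25 µL (2.5 µg/mL).
2. Build a separate grid for each antibody, CD63 first. Combine 25 and 100 µL with inputs of 2.5 × 10^6, 5 × 10^6 and 10^7 and doses from 2.5 to 20 µg/mL. Give every dose its own isotype gate.
3. Keep the tubes mixing in the dark at room temperature for 45 minutes. Do not fix beforehand, as that can push CD63 down and CD9 up.
4. Wash on a 300 kDa filter. If you prefer fixation, apply 4% paraformaldehyde for 30 minutes after staining, then wash at 500 × g for 20 minutes. That spin is unusually gentle, so count vesicles on either side of it.
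5. Acquire with a vesicle fluorescence trigger and fewer than 5% aborts. Check that dilution lowers counts proportionally, that detergent removes positives, and that antibody-only tubes are nearly empty.
6. Compare percentages, since brightness can look constant while positives are being missed. Keep the least expensive condition that a higher dose, a bigger volume and a smaller input all fail to beat.
7. If CD63 proves costly, test 2.5 × 10^6 vesicles in 25 µL and keep it only if it matches the reference tube.

Verify your choices in both lines, because these starting points rest on a single line and one antibody for each marker. Nobody has settled whether the benefit comes from diluting the vesicles or from supplying more antibody per vesicle. Reactions above 100 µL and overnight staining are untested, so note in your thesis that some CD63 may still go undetected.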